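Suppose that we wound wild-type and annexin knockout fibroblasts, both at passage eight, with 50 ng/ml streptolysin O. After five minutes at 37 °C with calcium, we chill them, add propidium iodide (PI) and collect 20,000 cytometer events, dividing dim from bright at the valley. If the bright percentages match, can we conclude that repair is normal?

A cell must fail conspicuously to be counted here. Criteria drawn from obvious cases tend to miss a whole class of less typical ones. In food plants, accepting only Listeria isolates that give DNA patterns with two enzymes removes entire resident strains that give just one.

The overlooked class here would be cells that almost reseal. They admit a little PI, fall below the valley and pass as repaired, so a defective knockout could look normal. Mild wounding and five minutes of recovery may also let slow cells catch up.

Matching percentages therefore argue only against gross failure. Results differ among laboratories, so check for a partial defect by overlaying the histograms and looking for a dim peak shifted right or an intermediate population. Repeat across 50–300 ng/ml with one to two minutes of repair, chilling before adding PI. Gate at the 99th percentile of each genotype's live no-toxin peak, and hold that gate across doses. Compare where wild-type cells are just beginning to fail, after confirming that both lines are similarly permeabilized without calcium.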